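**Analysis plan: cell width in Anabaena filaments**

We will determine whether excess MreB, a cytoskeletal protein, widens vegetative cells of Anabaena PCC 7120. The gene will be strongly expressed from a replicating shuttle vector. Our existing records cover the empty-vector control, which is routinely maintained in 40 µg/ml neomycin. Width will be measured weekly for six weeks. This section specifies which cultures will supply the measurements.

Cultures will qualify only after several subcultures without lysis, seen as blue supernatant after pelleting, because initial growth can overstate the sustainable antibiotic dose roughly fourfold. We will test twofold neomycin dilutions from 40 to 1.25 µg/ml, alongside plasmid-free cells. We anticipate a ceiling near 4 µg/ml, a tenth of routine, since heavier selection probably enriches for high plasmid copy number and lethal MreB levels. That estimate comes from sparse evidence in another species, so our titration will decide. Both strains will be measured at one stable dose, with plasmid retention and overexpression verified.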